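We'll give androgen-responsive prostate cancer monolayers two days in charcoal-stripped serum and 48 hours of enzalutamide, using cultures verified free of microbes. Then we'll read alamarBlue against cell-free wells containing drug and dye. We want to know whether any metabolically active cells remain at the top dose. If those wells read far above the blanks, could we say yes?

Best answer: Contamination is the usual worry, since microbes reduce the dye too, but your cultures are verified clean.

Your signal does depend on machinery that the treatment may alter, which can distort estimates of amount. In malaria screens, for example, parasite counts can rebound at toxic doses, possibly because injured liver cells stop clearing damaged parasites. In your system, enzalutamide can push fluorescence above vehicle with no extra cells, apparently by increasing reduction per cell.

That may well happen on your plate, but it matters only if you ask how many cells there are. You are asking whether any are active, and greater activity per cell still requires active cells. So yes, subtract your blanks as usual and report that metabolically active cells remain at the top dose.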